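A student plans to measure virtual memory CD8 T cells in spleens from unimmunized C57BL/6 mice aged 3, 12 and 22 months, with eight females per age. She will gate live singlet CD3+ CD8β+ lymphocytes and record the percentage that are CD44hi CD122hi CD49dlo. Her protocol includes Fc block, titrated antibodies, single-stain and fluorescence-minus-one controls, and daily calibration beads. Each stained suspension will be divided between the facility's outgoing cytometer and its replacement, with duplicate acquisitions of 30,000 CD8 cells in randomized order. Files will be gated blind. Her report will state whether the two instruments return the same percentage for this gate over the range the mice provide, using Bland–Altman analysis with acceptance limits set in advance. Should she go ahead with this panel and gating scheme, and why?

The claim she intends to make is that two cytometers return the same percentage from the same stained suspension. Any objection to the panel therefore matters only if it could create a false disagreement or hide a real one.

Consider the identity of the cells. High CD44 and CD122 with low CD49d is the conventional description of virtual memory cells, with CD49d helping to exclude cells that have responded to foreign antigen. Staining CD8β avoids cells bearing only CD8αα, and CD3 excludes natural killer cells, which also express CD122. In old mice, these markers cannot prove the history of every cell, but that uncertainty is shared by both instruments and does not touch her claim.

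The staining itself could introduce errors. Antibodies can attach through Fc receptors, but she blocks those, and any remaining attachment is common to both halves of the sample. Dyes can degrade and cells can deteriorate while tubes wait, but randomized order keeps this from consistently favoring one machine. Fluorescence also spreads into neighboring detectors, which matters because CD122 and CD49d lack sharp boundaries. Her single-stain and fluorescence-minus-one controls support compensation and gate placement, while blind gating keeps her from nudging the results together. If one instrument still resolves those boundaries differently, that is precisely what she wants to discover.

The numbers are also sensible. With 30,000 CD8 cells, the counting standard error is at most about 0.3 percentage points. Duplicates show how well each instrument agrees with itself, and daily beads track drift. Because the virtual memory fraction is expected to rise with age, her 24 mice should provide a broad range of values. Bland–Altman analysis can then show both overall bias and any change in disagreement across that range, judged against limits chosen before she sees the data.

We can be quite confident that this design answers the question she has asked. She should go ahead with the panel and gating scheme as planned.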